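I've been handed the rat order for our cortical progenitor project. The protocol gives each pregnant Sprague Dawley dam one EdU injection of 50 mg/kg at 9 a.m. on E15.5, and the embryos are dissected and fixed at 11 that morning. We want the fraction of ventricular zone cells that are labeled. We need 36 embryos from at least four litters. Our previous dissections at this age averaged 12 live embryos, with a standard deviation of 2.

Can I trust that average at this dose? EdU above about 25 mg/kg can reduce litter size when rats carry to term, because damage develops as labeled cells go through further divisions. If we were waiting for births, I would drop to between 10 and 25 mg/kg before considering extra dams.

But these embryos will be in fixative two hours after injection. That leaves no time for delayed losses to change the count, so our dissection records are the right basis, and 50 mg/kg is an ordinary dose for such a short pulse.

I only need the usual allowance for variation between litters. For about 95% assurance, I want n × 12 − 1.645 × 2 × √n to reach 36, where n is the number of pregnant dams. Three give about 30, which is too few. Four give about 41 and also meet the requirement for independent litters.

I'll request four confirmed-pregnant females, keep the protocol as written, and space the injections so that each litter gets the same two hours.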